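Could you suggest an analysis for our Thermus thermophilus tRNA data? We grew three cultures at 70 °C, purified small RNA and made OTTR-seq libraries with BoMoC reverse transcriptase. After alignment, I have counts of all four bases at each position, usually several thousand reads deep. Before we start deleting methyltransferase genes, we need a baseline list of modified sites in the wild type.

Give G and C a stricter mismatch cutoff than A and U. In archaeal libraries made this way, apparently unmodified G and C often exceed 5%, so a flat 5% rule could fill your GC-rich tRNAs with false sites. At your depth, noisy positions pass even base-specific tests, and they recur across cultures.

1. Set precursor reads aside. At each mature position, divide non-reference reads k by coverage n.
2. Take each reference base's 75th-percentile rate as its background, t.
3. Calculate p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg adjustment.
4. For high confidence, require adjusted p < 0.05 and a rate **above 10% at G/C or above 5% at A/U**. List weaker significant sites as moderate-confidence.
5. Remove recurring artifacts near strong modifications or in short repeats, using well-mapped tRNAs as guides.

These cutoffs come from archaea, so recalibrate them for your bacterium. Plot each base's rates on a log scale, marking known modifications, and raise any cutoff that much of the background exceeds. Check that m¹G37 is still recovered.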